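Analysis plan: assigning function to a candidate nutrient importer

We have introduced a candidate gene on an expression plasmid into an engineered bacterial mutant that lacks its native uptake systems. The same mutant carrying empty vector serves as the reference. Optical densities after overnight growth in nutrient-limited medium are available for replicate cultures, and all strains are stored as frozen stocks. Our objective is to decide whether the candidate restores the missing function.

Interpretation will wait until the reference has been validated. An empty vector can promote lysis by a resident prophage, and cloning can disrupt the responsible region, so that even an irrelevant gene appears to rescue. Replication would simply repeat that error.

We will first grow the plasmid-free mutant alongside cultures carrying empty vector, the candidate, and an inactive candidate, in limited and replete media. OD600 will be read every six minutes and plotted linearly. We will inspect values below about 0.25 for stalls or dips, which overnight regrowth can conceal.

Supernatants from this interval will be diluted tenfold in series and spotted on a sensitive lawn, with viable counts taken in parallel. Titre per millilitre equals plaques × fold dilution / millilitres spotted.

If the empty-vector culture alone falters, we will treat the rescue as a probable artefact and substitute the inactive construct, provided it tracks the plasmid-free host. Evidence for this artefact is limited to one host–vector pair, so a vector that passes will be retained. Complementation requires an advantage over validated controls specifically under limitation.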